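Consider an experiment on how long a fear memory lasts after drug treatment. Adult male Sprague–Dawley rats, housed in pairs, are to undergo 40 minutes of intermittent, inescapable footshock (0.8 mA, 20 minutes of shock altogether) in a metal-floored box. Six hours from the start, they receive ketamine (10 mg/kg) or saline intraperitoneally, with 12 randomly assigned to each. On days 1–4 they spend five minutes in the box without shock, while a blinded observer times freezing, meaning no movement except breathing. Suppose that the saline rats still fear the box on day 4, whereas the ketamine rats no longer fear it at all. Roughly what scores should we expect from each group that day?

The obvious expectation is substantial freezing in the saline rats and very little in the ketamine rats. Such a severe shock session produces strong contextual fear, and three earlier five-minute exposures would usually extinguish only part of it.

A rat can also keep still without being afraid, however, so sedation or resting could inflate the ketamine score. Ketamine at 10 mg/kg wears off within hours, leaving no sedation by day 4. Resting would matter if the sessions were long enough for the animals to settle and doze, but an unafraid rat just moved from its home cage spends most of five minutes sniffing, shifting about and grooming, even in a familiar box. None of that counts as freezing, and its brief pauses add only a small baseline.

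The straightforward expectation therefore holds. As rough estimates, saline rats should freeze for 40–70% of the session (120–210 seconds), with considerable variation among animals, and ketamine rats for about 5–15% (15–45 seconds).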